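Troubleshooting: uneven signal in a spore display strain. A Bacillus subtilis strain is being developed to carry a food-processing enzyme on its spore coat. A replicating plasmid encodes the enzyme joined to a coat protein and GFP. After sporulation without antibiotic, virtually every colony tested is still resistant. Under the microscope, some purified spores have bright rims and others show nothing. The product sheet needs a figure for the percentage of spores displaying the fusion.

The detail that matters is that the fusion sits on a replicating plasmid. Such strains can leave many spores dark even at more than 99% marker retention. Resistance shows that a viable spore carried the marker, whereas fluorescence also requires expression in the mother cell, maturation, assembly and lasting attachment. The retention figure therefore cannot go on the product sheet as coverage.

1. Rebuild the strain with one copy of the fusion at a neutral chromosomal locus such as amyE. This is the main remedy. Expect dimmer but more uniform spores, with roughly nine in ten or more labeled.
2. Keep the coat gene's own promoter and ribosome binding site, because substitutes can change localization.
3. For each strain, choose a few hundred spores in brightfield, then score their fluorescence against untagged spores. Report p = fluorescent spores / n, where n is the number scored, with standard error sqrt(p(1 − p)/n). Repeat with independent preparations.
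4. Measure retention in the same plasmid batch. Dark spores beyond the drug-sensitive fraction are not explained by marker loss.
5. Compare patterns among labeled spores separately, since multicopy expression sometimes broadens them.
6. Image sporulating cells to distinguish absent expression, failed assembly and later loss. If signal stays cytoplasmic, try the other tag orientation. Use unfused GFP to check for nonspecific adsorption.
7. If the fusion must replace the native coat protein, test it in a deletion mutant alongside the untagged gene. Correct localization does not prove function.

The evidence comes from exosporium proteins in one species, and neither the size nor the cause of the plasmid-associated dark fraction is established. Your own counts must supply the figure for this coat protein. The plasmid remains useful for quickly screening which anchors reach the surface.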